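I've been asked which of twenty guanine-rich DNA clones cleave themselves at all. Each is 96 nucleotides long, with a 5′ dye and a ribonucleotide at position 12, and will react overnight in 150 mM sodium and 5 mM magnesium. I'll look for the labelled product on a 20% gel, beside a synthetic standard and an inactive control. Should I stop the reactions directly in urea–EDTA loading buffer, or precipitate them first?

I'll be identifying a molecule by its position, which goes wrong whenever another species can reach the same place. With this much salt carried over, intact guanine-rich strands can fold in urea and pass for strands roughly fifteen nucleotides shorter. That fools anyone who scores the long cleavage product.

My clones may well fold too. But where is my dye? It leaves on the 12-nucleotide piece. A folded 96-mer will stay far above that, and folding releases no small fragment. It could add a band near the top of the lane without changing any yes or no.

I'll take the direct route, then: add the loading buffer, run the gel as usual, and call a clone active if its 12-nucleotide band clearly exceeds the control's.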